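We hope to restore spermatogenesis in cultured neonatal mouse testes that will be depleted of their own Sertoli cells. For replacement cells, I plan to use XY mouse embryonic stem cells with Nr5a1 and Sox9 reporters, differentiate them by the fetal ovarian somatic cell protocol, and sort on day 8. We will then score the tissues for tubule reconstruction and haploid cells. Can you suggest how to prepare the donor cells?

Add the WNT inhibitor IWR1 at 20 μM on day 4 after aggregating the epiblast-like cells. Without it, your XY cultures will become female-like and give almost no Sertoli-like cells, even with extra FGF9.

Retain 14 μM CHIR99021 for the first two days, as Nr5a1 induction needs it. Give the IWR1 with 20 ng/mL BMP4 and 2 ng/mL FGF9, and keep some aggregates on vehicle. On day 8, look for more Nr5a1-high, Sox9-high cells than in vehicle, together with higher Amh and lower Foxl2 in Nr5a1-positive cells. Counting alone can flatter the yield, because a Pax8-positive lineage also carries both markers. Then sort PDGFRα-negative cells high for both reporters.

Such cells rebuild the seminiferous epithelium, and most well-engrafted tissues produce haploid cells. That ability has been demonstrated for just one reporter line, so verify it for yours with a few tissues first. Set round spermatids as your endpoint, since these cultures do not make mature sperm. Commit testes to the experiment once the day 8 markers confirm the male shift.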